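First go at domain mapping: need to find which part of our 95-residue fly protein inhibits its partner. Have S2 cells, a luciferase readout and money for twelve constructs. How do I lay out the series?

I'd spend eight constructs on truncations and hold four back for untagged controls and point mutants. Make full length, three N-terminal deletions (keeping 25 to 95, 49 to 95 and 73 to 95), three C-terminal deletions (keeping 1 to 72, 1 to 48 and 1 to 24), and the middle, 25 to 72. Together these show what is necessary and what is sufficient.

Before ordering, align the fly orthologues and try AlphaFold with the partner, then shift boundaries to avoid splitting helices or conserved motifs. If there is a membrane anchor or signal peptide, retain it throughout.

Fuse those eight to GFP through a flexible linker, since fragments this small often vanish. Check first that tagged full length inhibits like untagged, and switch ends if it doesn't. Run triplicate wells in three transfections, with Renilla normalisation, a GFP-only control and two or three doses at constant total DNA. Read at 48 to 72 hours and blot, because an inactive fragment only counts if it is expressed. Even a small tag that full length tolerates may inactivate a short fragment, so retest the likeliest one or two negatives untagged. If they stay inactive, they could still just be unstable.

Use what remains for alanine substitutions of two or three conserved residues each within the active region, in the full-length protein. If no fragment works, even untagged, the protein may need its whole fold, so target predicted surface patches instead.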